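What does waiting cost a measurement? In isolated mouse kidney tubules, the enzyme trypsin increases current through a sodium channel within minutes. The current then sags, probably because channels are degraded, so someone who waits for a settled value underestimates the activation.

In immunized mice, a large transfer of ovalbumin-specific helper T cells yields a higher fraction with a gut-homing receptor in gut-draining nodes than a small transfer does. The unexplained gap is present on day three and closed by day five. These cases share a pattern, whatever their mechanisms: the effect recedes before the reading.

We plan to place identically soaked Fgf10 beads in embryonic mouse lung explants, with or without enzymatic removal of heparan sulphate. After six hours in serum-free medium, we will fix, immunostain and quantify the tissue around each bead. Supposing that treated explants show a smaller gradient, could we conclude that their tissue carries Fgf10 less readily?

Implantation starts a process, as trypsin or immunization does, and six unsampled hours leave room for it to crest and subside. The gradient is our counterpart of the current or receptor fraction, so good early spread could be scored as poor transport.

Earlier sampling alone is insufficient, because the tissue may also change the source. In heparanase-treated forebrain, Fgf8 beads lose roughly half their signal by four hours, while the gradient goes from above control to barely visible. Whether Fgf10 in lung behaves this way needs checking, and until then a smaller gradient could reflect source, tissue or both.

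1. Fix both groups at one, two and six hours, and stain them together.
2. Measure a narrow band just inside every bead's edge, using one unsaturated exposure and subtracting blank-bead background.
3. Interpret gradients as tissue effects only at times when beads match.
4. Don't divide by final bead signal, since the gradient also reflects earlier output.
5. If only a depleted endpoint is available, state that source and tissue effects cannot be separated.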